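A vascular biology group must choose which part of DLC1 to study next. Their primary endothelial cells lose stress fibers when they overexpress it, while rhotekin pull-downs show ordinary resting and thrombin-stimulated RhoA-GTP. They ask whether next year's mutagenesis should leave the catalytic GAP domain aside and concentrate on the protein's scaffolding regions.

That choice depends on whether the pull-down excludes Rho inhibition.

Write total active Rho as T = B + R, where B is the basal membrane pool and R is the remainder. Lysates report T. If B is small, or R increases, DLC1 can prevent a rise in B without noticeably changing T. We therefore need B separately.

The sensor dT-2xrGBD accumulates wherever endogenous Rho is active. Relocation leaves its whole-cell fluorescence unchanged, but total internal reflection fluorescence excites only the layer beside the glass. Background-subtracted footprint intensity is then roughly F(t) = c[U + kB(t)], where c reflects sensor expression, U unbound sensor and k binding. Dividing by the prestimulus mean, F0, cancels c, although it also erases resting differences.

Accordingly, image sensor-expressing cells every 10 seconds for 3 minutes before and 12 minutes after thrombin. Compare F(t)/F0 at 2 minutes among GFP, GFP-DLC1 and catalytically dead DLC1 in at least three independent experiments. If only the wild type flattens the rise, inhibition requires catalysis, and the GAP domain belongs in the plan.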